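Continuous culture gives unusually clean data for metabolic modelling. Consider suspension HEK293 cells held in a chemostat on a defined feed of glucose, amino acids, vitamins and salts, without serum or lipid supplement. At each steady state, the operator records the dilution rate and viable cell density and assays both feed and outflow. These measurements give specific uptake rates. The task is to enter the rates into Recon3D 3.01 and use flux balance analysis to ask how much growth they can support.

The network needs a repair before it can use these rates. Its biomass phospholipids require the generic acyl groups Rtotal, Rtotal2 and Rtotal3, which it cannot make from real fatty acyl-CoAs. By default, a triglyceride sink runs backwards to supply them, bringing in carbon and energy that were never in the feed. With that sink closed, lysophosphatidic acid and the phospholipids derived from it are blocked, so growth is zero however accurate the measurements are.

1. Close all sinks and demands. Allow uptake only of feed components and oxygen, and retain the default secretion bounds.
2. Add the cytosolic reaction stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. Equal shares are an assumption, so use the measured fatty acid composition if available, keeping CoA balanced.
3. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.
4. Maximise a temporary demand for each donor in turn. A single blocked donor stops the entire pool. Check the octadecadienoyl isomer particularly, since human cells cannot synthesise linoleate.
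5. Confirm production of phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine. Remove the temporary demands and confirm growth.
6. Close every uptake and verify that the model yields neither ATP nor carbon compounds, because placeholders can conceal unbalanced chemistry.
7. Restore the feed, apply the measured rates for each steady state and maximise biomass. Compare the result with the dilution rate, which equals the growth rate when cell death is negligible.

Because uptake has been measured, there is no need to estimate it from concentrations or to fit limits from gene expression. The repair makes growth feasible, but individual lipid fluxes remain unvalidated and need their own measurements. If a later feed includes lipids, represent their uptake explicitly. With another model release, test for the gap before adding these reactions.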